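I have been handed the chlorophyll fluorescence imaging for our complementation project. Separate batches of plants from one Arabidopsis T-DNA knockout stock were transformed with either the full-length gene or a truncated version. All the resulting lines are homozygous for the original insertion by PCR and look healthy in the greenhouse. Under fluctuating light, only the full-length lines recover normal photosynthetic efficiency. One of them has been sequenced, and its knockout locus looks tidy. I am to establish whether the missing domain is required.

That conclusion needs the knockout chromosome to be the same under both constructs, and I have seen it in only one line. PCR says the insertion is present and the intact gene is absent. It would say the same with a large duplication next door. If the stock held both versions, different transformants could have inherited different ones, and greenhouse growth might never reveal it. So the main job is to examine every line I image.

First I will trace each line to its founder, as far as records allow, and take tissue from the seed generation used for imaging. Then I will get long reads from each and assemble the knockout locus separately.

A duplication longer than my reads can leave tidy flanks, so I will also plot windowed depth, divided by the genome-wide median, for several hundred kilobases on each side. About 1 is normal, 1.5 suggests a heterozygous duplication and 2 a homozygous one. I must mask sequences carried by the rescue constructs, since those add depth themselves. Split reads will give breakpoints and orientation.

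If a variant appears, I will run breakpoint PCR on individuals from every line and the untransformed stock. With n random plants, my chance of catching a type at frequency p is 1 − (1 − p)^n. I will also grow that stock under fluctuating light and image plants individually, looking for distinct classes.

Finally, I will put both constructs into an independent knockout allele. The domain claim holds up if rescue again follows the construct. If poor efficiency instead cosegregates with a flanking variant, I need to reconsider it.

The evidence for such differences between relatives comes from one locus, so I cannot guess the odds here. Until examined, each line is recorded as homozygous for the insertion with flanking structure undetermined.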